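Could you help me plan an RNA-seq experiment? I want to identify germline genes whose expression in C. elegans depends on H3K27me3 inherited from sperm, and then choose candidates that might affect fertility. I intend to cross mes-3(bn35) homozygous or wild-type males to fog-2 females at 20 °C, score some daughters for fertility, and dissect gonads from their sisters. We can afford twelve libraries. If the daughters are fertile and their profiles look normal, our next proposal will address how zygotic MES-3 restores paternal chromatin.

Settle the cross before paying for libraries. Fathers lacking MES-3 sire mostly sterile hermaphrodites with mes-3/+; fem-2(ts) mothers, even when the offspring carry functional mes-3. Both maternal mutations are reported to be necessary, and fog-2 isn't an established replacement. Normal profiles from your design could therefore reflect its mothers or temperature, and would not justify a proposal on zygotic restoration.

1. Keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C.

2. Transfer L4 hermaphrodites to 24 °C. Their feminized, GFP-positive daughters will be your mothers.

3. Raise males from that stock at 15 °C. Pick first-generation, GFP-negative homozygotes as test fathers, and use heterozygotes in place of your wild-type controls.

4. Mate both kinds of male to mothers of equal age, and grow the offspring at 15 °C. Set up three independent rounds.

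5. Sort hermaphrodite offspring into GFP-negative homozygotes and GFP-positive heterozygotes, and plate some of each singly to score fertility. From homozygous fathers, expect roughly 90% and 75% sterility, respectively. The same genotypes from control fathers should be mostly fertile.

6. Dissect their siblings at a matched stage, and hold the samples until the fertility scores confirm that contrast. Note gonad condition, since a damaged germline can alter a profile simply by containing different cells.

7. Compare expression between fathers within each offspring genotype. Two kinds of father, two genotypes and three rounds use your twelve libraries.

If you would prefer fog-2 for later work, raise mes-3/+; fog-2 mothers beside the fem-2 mothers, matching their 24 °C history and mating age. Cross both to both kinds of father, rear at 15 °C, and switch only if your strain also gives high sterility solely with homozygous fathers.

Missing sperm H3K27me3 probably carries the defect, but that remains unproven, so describe your candidates as responding to paternal MES-3 loss. Spend this round's libraries on the fem-2 cross.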